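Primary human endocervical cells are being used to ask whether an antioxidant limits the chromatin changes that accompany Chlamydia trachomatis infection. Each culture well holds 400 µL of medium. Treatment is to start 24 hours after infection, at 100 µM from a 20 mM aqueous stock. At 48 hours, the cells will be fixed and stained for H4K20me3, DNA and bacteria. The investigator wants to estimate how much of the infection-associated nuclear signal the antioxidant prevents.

Add the antioxidant to the medium already on the cells, and leave another set of infected wells alone. This design follows from how the signal arises.

A nucleus's methylation reflects the balance between adding and removing methyl groups. Late infection can slow removal as metabolism shifts, and fresh medium partly counters the buildup, possibly by restoring iron and α-ketoglutarate.

As a simple model, let B be the uninfected signal, H the rise caused by infection, r the fraction lost through feeding, and d the fraction prevented by drug. Untouched wells read B + H. Refed vehicle wells read B + H(1 − r), and refed drug wells read B + H(1 − r)(1 − d).

The refed pair therefore differs by dH(1 − r). That is a real drug effect, but a smaller one, and neither well reveals r. Finding r requires untouched wells, while avoiding the loss means keeping the old medium.

1. Plate triplicate drug, vehicle, untouched and fresh-medium-only wells, with and without infection. Standardize density, volume and feeding schedule.
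2. Adding volume v of stock S to volume V gives concentration C = Sv/(V + v). Thus v = VC/(S − C), here about 2 µL.
3. Premix this with roughly 100 µL drawn from the same well, put it back and rock. Do likewise with water for vehicle. If exchange is unavoidable, exchange both and retain the untouched set.
4. Exclude DAPI-positive inclusions from nuclear masks. Because responses vary among cells, give intensities plus the percentage exceeding double the corresponding uninfected mean.
5. Establish H in untouched wells, estimate r from fresh-medium wells, verify that vehicle resembles untouched, and then test drug against vehicle.
6. Measure inclusion fluorescence, since fewer bacteria also mean less methylation.

The feeding effect is known from HeLa cells, its mechanism is unproven, and the dosing advice is inferred. Step 5 checks whether it carries over to primary cells.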